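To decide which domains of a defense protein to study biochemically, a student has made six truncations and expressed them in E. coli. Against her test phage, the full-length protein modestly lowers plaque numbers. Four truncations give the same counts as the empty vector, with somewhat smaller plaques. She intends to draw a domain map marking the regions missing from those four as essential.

The smaller plaques suggest reduced yield, which counts can miss. If each infection yields b progeny, n cycles give roughly bⁿ. Retaining a fraction f gives (fb)ⁿ, so log10(control yield / defended yield) = −n log10(f). Quartering yield thus costs 64-fold over three cycles, possibly without losing a plaque.

Before mapping, measure this ratio for every construct in matched liquid cultures, using 0.001 to 0.01 phage per cell and three biological replicates. Harvest after hundredfold control amplification, before saturation, and titer supernatants on defense-free cells. Keep the plates for comparison, since evidence favoring liquid covers one family.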